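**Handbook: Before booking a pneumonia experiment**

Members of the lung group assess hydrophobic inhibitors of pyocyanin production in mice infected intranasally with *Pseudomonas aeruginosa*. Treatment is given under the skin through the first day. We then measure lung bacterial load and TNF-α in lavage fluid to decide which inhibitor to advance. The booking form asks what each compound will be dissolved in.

1. List an aqueous cyclodextrin first, because leaving the infection unchanged matters more than easy dissolution. PEG400 at 40% halts *Pseudomonas* growth, and combined with 5% DMSO it can suppress organ burden and inflammation far from the needle.
2. Book an infected pilot comparing vehicle with saline at identical volumes and times. Lung effects are uncertain, so you must measure them.
3. Advance only when that difference is minor against the improvement you expect. Otherwise change vehicles, since subtracting a vehicle control will not bring back a masked drug effect.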